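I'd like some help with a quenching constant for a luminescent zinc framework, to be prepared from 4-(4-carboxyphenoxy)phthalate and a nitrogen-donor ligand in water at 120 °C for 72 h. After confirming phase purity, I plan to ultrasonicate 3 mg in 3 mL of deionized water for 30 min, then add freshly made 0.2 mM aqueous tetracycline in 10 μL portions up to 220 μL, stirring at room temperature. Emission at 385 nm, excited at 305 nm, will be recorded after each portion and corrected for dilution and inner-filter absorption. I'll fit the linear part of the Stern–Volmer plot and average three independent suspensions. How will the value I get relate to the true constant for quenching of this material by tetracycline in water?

Your suspension is unbuffered, and tetracycline is often supplied as its acidic hydrochloride. Since protonating the ligands can loosen their binding to zinc and alter emission, it is worth estimating how much acid the titration delivers.

The full 220 μL contains 44 nmol of tetracycline, giving about 14 μM in 3.22 mL. Even at one proton per molecule, that would only take air-equilibrated water from roughly pH 5.6 to about 5, and the free base would do less. Meanwhile, 3 mg of framework contains on the order of 10 μmol of carboxylate groups, a hundredfold excess or more over those protons. So little acid should not appreciably disturb a solid that crystallises from water at 120 °C, and nothing you add will make the suspension alkaline. A pH change is therefore too small to mimic or mask the quenching here.

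Your value should be a good estimate of the true Stern–Volmer constant under these conditions. The two effects that would otherwise inflate it, the roughly 7% dilution and tetracycline's absorption at 305 and 385 nm, are already covered by your corrections, and fresh stock limits degradation products.

Fit the corrected data to I₀/I = 1 + Ksv[Q], using the actual concentration after each addition, from about 0.66 μM to the end of the linear range. Report the mean slope in M⁻¹ with the standard deviation of the three suspensions, stating the 1 mg/mL loading and the temperature.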